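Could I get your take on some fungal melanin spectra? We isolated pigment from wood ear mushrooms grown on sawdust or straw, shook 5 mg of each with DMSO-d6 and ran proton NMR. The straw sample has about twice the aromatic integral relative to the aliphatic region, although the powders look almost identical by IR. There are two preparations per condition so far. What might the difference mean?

My best bet is a difference in what DMSO extracts from the powders. Melanin barely dissolves, so NMR sees a small soluble fraction while IR sees the bulk. The straw sample could carry more substrate-derived phenolics or lignin fragments, but the sawdust sample could just as well contain twice the lipid, giving the same change in ratio.

To separate these, extract equal masses for the same time, centrifuge and run the supernatants with an internal standard and a long relaxation delay. Exclude water and DMSO from the integrals. Stronger signals at 0.9 and 1.25 ppm in the sawdust sample suggest lipid, which a hexane wash should reduce. Sharp aromatic peaks in the straw sample suggest small phenolics. Taking uninoculated straw and sawdust through your isolation is a useful control, because lignin also dissolves in alkali and precipitates in acid.

Loosely associated aromatics can mimic pigment signals even in washed neuromelanin, though fungal melanin may behave differently. To check, re-extract each pellet two or three times with fresh DMSO-d6 and run a diffusion (DOSY) spectrum on the first extract. Peaks that wash out or diffuse like small molecules are probably not pigment.

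With two preparations each, the result is a lead worth following if both straw values clearly exceed both sawdust values. I would aim for four independent cultures per substrate, processed together. If the difference survives washing, use solid-state carbon-13 NMR and nitrogen analysis to test whether the pigment itself differs, since melanin's broad IR bands can hide real changes.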